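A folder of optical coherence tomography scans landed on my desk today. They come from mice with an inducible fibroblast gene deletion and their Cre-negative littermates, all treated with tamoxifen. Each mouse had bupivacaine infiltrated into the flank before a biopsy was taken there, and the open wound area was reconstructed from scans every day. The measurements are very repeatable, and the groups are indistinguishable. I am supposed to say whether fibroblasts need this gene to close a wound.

However good the scanner is, it cannot recover a difference that the surgery removed. Local bupivacaine can hold back early healing for days, bringing controls down to the mutants' pace without shifting the final closure day. Dosing everyone alike does not protect me from that.

Before calling the gene dispensable, I need wounds made without the drug. I will randomise both genotypes to saline or bupivacaine in one cohort, keeping tamoxifen constant and giving everyone alternative analgesia agreed with the vet. Reports on masking are mixed and may not carry over to our model, so this is also my check.

I will divide each scanned area by its baseline, average consecutive daily fractions, and sum those averages over days 0–5. With one total per mouse, I can estimate the deleted-minus-control gap under saline, subtract the gap under bupivacaine, and attach a confidence interval. Slower controls and a smaller gap under the drug would point to masking.

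Today I can only report no detected difference under bupivacaine, with masking possible and the gene's role unsettled.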